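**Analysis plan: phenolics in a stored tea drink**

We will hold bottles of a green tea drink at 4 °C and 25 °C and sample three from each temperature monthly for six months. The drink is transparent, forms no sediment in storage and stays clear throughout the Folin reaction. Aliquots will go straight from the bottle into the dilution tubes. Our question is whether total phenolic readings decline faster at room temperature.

**Sample handling.** The ordinary Folin protocol will be used. Order of preparation becomes a concern when an extract carries solids that must be removed before reading. With cloudy sea buckthorn juice, for example, removing them ahead of the reaction gives values around a fifth to a third below those obtained by filtering afterwards. Our drink is clear from bottle to cuvette, so there is no clarification step to reschedule and no reason to introduce one.

**Measurement.** Each bottle will be diluted into the calibration range and assayed in triplicate at 760 nm. Every session will include fresh gallic acid standards, a reagent blank and a sample blank without Folin reagent. Reaction time and temperature will be held constant.

**Analysis.** Triplicates will be averaged to give one value per bottle, in milligrams of gallic acid equivalents per litre. We will regress these values on month, temperature and their interaction. The interaction estimate and its 95% confidence interval will determine whether we report a faster decline at 25 °C.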